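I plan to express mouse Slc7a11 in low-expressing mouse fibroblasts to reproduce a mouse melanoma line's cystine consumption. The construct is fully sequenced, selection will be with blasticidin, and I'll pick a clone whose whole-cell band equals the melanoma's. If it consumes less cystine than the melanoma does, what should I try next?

Most people would suspect a mutated insert, but your sequencing answers that.

I would look at your raising one member of a partnership without the other. When several users need the same partner, each one's output depends on the share it wins. In cell-free translation, laboratory-made transfer RNAs can lose their intended codons to natural ones despite equal concentrations, probably because natural chemical modifications make better competitors.

Your transporter must obtain SLC3A2 to reach the surface, and the fibroblasts' other transporters already use it. Any copies left inside still appear on the blot, so you could discard a good construct as defective.

In human cancer lines, introduced SLC7A11 tends to import less cystine per unit of protein than the native kind, probably through this competition. In mouse fibroblasts that is only a suspicion. Test it by making clones with bands at and well above the melanoma's, then measuring labelled cystine uptake beside parental and melanoma cells, with an erastin control. A shortfall should appear as lower uptake at equal band intensity. Keep the clone that matches in uptake, and be ready for it to look overexpressed.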